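Bleaching rules help microscopists choose a laser power. Under two-photon excitation, many dyes fade with at least the cube of power. But the DNA stain DAPI, fixed and excited near 590 nm, follows the square at most, for unknown reasons. The borrowed rule overprices fast imaging.

Now consider mice burying marbles in an anxiety test. Ordinary adults bury about half, but mothers with their pups bury almost none. Plan around the ordinary baseline, and you have no room to detect a decrease. In both cases, numbers from one population misdescribe another.

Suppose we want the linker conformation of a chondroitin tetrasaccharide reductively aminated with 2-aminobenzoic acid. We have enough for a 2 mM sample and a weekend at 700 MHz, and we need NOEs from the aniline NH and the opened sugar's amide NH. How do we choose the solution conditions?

Generic exchange rates would be our typical dye, our ordinary mouse. They suggest pH 7.5 to 8, and trusting them might cost us restraints. For the corresponding hyaluronan conjugate, the reported optimum is 9.4, where the amide should supposedly have vanished. Probably it resists base unusually well, while the aniline needs alkali to slow its exchange.

For chondroitin that is only a suspicion, so we test it. Take 1D spectra from pH 6 to 10, crowding the points above 8.5, and collect the NOESY where the weaker NH looks best. Then compare proton and carbon shifts with those at pH 6, and extend the structure to neutral solution only if they agree.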